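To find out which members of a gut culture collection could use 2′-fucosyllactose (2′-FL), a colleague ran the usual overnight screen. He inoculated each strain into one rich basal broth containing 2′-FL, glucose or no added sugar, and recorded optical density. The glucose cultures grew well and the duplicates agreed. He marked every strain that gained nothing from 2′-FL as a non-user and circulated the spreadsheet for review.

The spreadsheet claims more than he measured. He has shown that these strains gained no density overnight in one broth. The broth itself can decide that result: some clostridia show no benefit from 2′-FL in Reinforced Clostridial Medium but ferment it in yeast-Casitone medium. Agreement between duplicates cannot expose this, and glucose bypasses the enzymes and transporters in question. His negatives should read "undetermined".

Before making more media, he should look for an intact GH95 fucosidase gene, by genome search or PCR, and establish whether the enzyme has a secretion signal and whether the strain has a fucosyllactose transporter with its binding protein. Either feature alongside GH95 casts suspicion on the broth. With neither, a negative is expected.

The essential repair is to test two media in parallel and follow the sugar. One should be yeast-Casitone, containing 10 g/L Casitone, 2.5 g/L yeast extract, bicarbonate, cysteine, salts, haemin and vitamins. Each needs cultures with 1% 2′-FL, a known user, and no-sugar, glucose and uninoculated controls. He should allow 48 hours for lagging strains, then calculate the area under the 2′-FL curve minus the area under the matching no-sugar curve, and weigh it against replicate variation.

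Every supernatant should then go onto a thin-layer chromatography plate beside sterile medium and standards of 2′-FL, lactose and fucose. A build-up of both products indicates cleavage only, whereas leftover fucose alone suggests that the lactose was consumed. Acetate or butyrate above the no-sugar level confirms fermentation.

A strain earns "user" if substrate loss accompanies extra growth or fermentation in any medium, with that medium and the extent stated. It earns "use not detected", with conditions listed, if the sugar survives across media while the known user removes it. How widely masking occurs is unknown, so each strain must be judged on its own retest.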